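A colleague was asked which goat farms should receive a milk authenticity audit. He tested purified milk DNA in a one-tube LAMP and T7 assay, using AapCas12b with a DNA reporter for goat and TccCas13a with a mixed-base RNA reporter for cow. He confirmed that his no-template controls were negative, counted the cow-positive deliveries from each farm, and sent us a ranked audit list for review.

Hold the list until abundant goat target, free of cow DNA, has been run in the complete mixture beside a no-target reaction. Goat DNA activates AapCas12b, which can then cleave the RNA reporter assigned to cow. Honest farms could thus be flagged because their milk contains goat DNA. His negative controls leave Cas12b inactive and cannot exclude this. The interference is not seen in every laboratory, so he should test before redesigning.

If the cow channel remains at baseline, this objection falls away. If it rises, he should confirm that the signal needs activated Cas12b and survives omission of Cas13a. Cleaner reagents will not cure such a signal.

He should then move cow detection to HheCas13a with a poly(U) reporter, which AapCas12b spares, first screening primers and guides because a usable one-pot signal is not assured. TccCas13a could remain only as an internal control, with goat DNA itself accepted as proof of a valid sample. After validating each target alone, both together, and trace cow in excess goat DNA, he can retest the deliveries and rebuild the ranking.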